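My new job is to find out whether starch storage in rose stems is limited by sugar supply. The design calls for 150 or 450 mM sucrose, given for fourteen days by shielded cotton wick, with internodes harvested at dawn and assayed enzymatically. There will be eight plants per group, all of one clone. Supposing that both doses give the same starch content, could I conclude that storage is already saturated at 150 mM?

That inference treats the concentration in a reservoir as the dose received, although a length of damp fiber lies between them. A carrier like that can lose water and retain solids. It needn't do so equally across treatments, since a stronger solution has less far to go before it crystallizes.

For rose, the practical boundary falls between my two doses. Wicks serve up to 200 mM, whereas at 300 mM and beyond sugar can crystallize along them even when shielded. Evaporation is the probable cause, and I have no figure for the loss. Equal starch could therefore mean that the stems are full, or simply that tripling the concentration delivered little extra. I might report a limit of the cotton as a limit of the plant.

Lowering the upper dose would weaken the test, so I'll feed it through a leaf rachis. I'll pilot the lower dose that way too, so that wounding is comparable, with mannitol controls for each. That means removing all leaflets but the basal pair, immersing the cut end immediately, keeping the tube filled, and taking off another 0.5 cm after a week. Before calling anything saturated, I'll supply about 3% of the sucrose as ¹³C-sucrose and check that the rachis-fed 450 mM stems really contain more label.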